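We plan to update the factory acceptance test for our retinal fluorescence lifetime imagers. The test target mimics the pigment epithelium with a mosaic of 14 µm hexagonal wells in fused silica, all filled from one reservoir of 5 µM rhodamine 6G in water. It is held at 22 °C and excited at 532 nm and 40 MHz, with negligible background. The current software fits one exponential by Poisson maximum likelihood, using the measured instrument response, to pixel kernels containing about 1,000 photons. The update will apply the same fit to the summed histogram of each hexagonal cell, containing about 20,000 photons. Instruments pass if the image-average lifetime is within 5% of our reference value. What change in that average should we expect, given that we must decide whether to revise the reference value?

Pooling photons changes a fitted lifetime systematically if the estimator is biased at low counts or if the pooled regions contain different decays. Both possibilities can be tested against this target.

Low-count bias can be substantial with least-squares fitting weighted by observed counts, but both versions use Poisson maximum likelihood. For a clean single exponential, its relative scatter is about 1/√1,000 ≈ 3.2% per kernel and 1/√20,000 ≈ 0.7% per cell. That scatter largely disappears in the image average. The remaining bias scales with the inverse of the count, so it is of order 1/1,000 = 0.1% before the update and smaller afterward.

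Mixed decays would matter in real pigment epithelium, where pooling changes the weighting of different fluorophores. Here every well contains the same solution at the same temperature, and dilute aqueous rhodamine 6G decays essentially as one exponential of about 4 ns. At 5 µM, dimers and reabsorption in such small wells are negligible. Dye adsorbed on silica could have a different lifetime near the walls, but those photons enter both analyses, so only a modest reweighting of a probably minor component would result. Dim boundary pixels could bias the old average if background dominated them, but background is stated to be negligible.

Incomplete decay is also unimportant. The pulse interval is 1/(40 MHz) = 25 ns, leaving exp(−25/4) ≈ 0.2% of the initial intensity at the next pulse. Pile-up depends on the photon rate during acquisition, which summing afterward does not alter. An imperfect instrument response might become more visible in the residuals at 20,000 photons, but it would displace both estimates almost equally. Such shared errors could affect absolute accuracy without creating a difference between software versions.

The image-average lifetime should therefore remain essentially unchanged, probably within a few tenths of a percent and far inside the 5% tolerance, while individual fitted values become less scattered. Confidence in this is high, and the reference value should be kept.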